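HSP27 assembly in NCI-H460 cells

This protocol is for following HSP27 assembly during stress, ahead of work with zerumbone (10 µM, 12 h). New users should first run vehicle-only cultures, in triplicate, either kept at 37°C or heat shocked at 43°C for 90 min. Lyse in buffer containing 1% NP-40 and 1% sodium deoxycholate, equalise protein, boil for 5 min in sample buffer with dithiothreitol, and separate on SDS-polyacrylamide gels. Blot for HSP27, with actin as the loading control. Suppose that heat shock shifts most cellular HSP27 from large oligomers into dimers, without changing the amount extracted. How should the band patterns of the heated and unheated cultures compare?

What reaches the membrane depends on which contacts between HSP27 subunits survive sample preparation. The large oligomers are held together noncovalently, as are the dimers, apart from a disulfide that can form through the protein's single cysteine. The lysis detergents may already disturb these assemblies, and boiling in SDS with dithiothreitol removes both kinds of contact. For the heat-induced shift to show, an appreciable share would have to survive that treatment, and essentially none should. An oligomer and a dimer both enter the gel as monomers.

Heat could also change band intensity by inducing HSP27 or moving it into the insoluble pellet, but you have stipulated that the extracted amount stays the same. The phosphorylation that accompanies disassembly is no useful substitute here, because it barely changes HSP27 mobility on an ordinary SDS gel.

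The heated and unheated cultures should therefore look alike, each giving one band at about 27 kDa of similar intensity, with matching actin. There will be no oligomer band to lose and no 54 kDa dimer band to gain. New users could do everything correctly and wrongly conclude that heat shock had not affected assembly.

To see the shift, lyse gently without deoxycholate, include phosphatase inhibitors, and run unboiled, SDS-free samples by native PAGE or size-exclusion chromatography before blotting. Alternatively, cross-link the assemblies before denaturing them, titrating the cross-linker. Heat should then move signal from complexes of several hundred kilodaltons towards small species. Omitting dithiothreitol alone would only report disulfide-linked dimers. Keep the present gel for measuring total HSP27. It may also be useful with zerumbone, an electrophile that could create covalent HSP27 cross-links resistant to boiling and reduction, but such a band would indicate chemical cross-linking and would not measure the normal balance of oligomers and dimers.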